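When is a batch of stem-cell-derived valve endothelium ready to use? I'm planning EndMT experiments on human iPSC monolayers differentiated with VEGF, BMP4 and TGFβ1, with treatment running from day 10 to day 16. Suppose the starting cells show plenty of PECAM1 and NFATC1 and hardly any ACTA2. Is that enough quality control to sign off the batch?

No, sign it off on day 16. Cells made that way can stain just as you describe, then lose both endothelial markers and go mesenchymal with no treatment, so your negative control ends up looking induced.

Set aside untreated wells and compare their endpoint PECAM1, NFATC1 and ACTA2 with both day-10 and induced cells. It costs extra wells and six days, and exposes drift whatever the cause. Experience differs between labs, so keep an established protocol if its markers hold. If they slip, run VEGF alone alongside it and change over once yield and stability are both adequate.

As you're starting fresh, go straight to VEGF alone. Make progenitors on Matrigel in E6, with one day of Wnt3a/BMP4 followed by FGF2/BMP4 until day 4. Keep that first stage, because non-valve monolayer protocols yield far fewer endothelial cells with only VEGF. Replate into E6 with 100 ng/mL VEGF and leave the controls in it throughout. Expect them to stay largely endothelial, and accept the batch when the day-16 stain shows that they have.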